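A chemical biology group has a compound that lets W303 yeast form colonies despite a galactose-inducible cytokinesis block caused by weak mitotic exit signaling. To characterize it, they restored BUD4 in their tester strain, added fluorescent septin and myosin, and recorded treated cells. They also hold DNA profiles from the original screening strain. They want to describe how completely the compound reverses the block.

Start from what produces each signal. Movies register septin removal and ring constriction. A returning 1C peak additionally requires septation and separation. Colonies require only enough proliferation over days. Thus, neither movies nor colonies establish timely division.

Next, consider which cells supply the signal. Bud4 stabilizes split septin rings and is truncated in W303, so define rescue for each readout r and allele b:

R(r, b) = treated defect score − untreated defect score.

Combining the group's datasets assumes R(r, repaired) = R(r, truncated). That equality can fail. Under DMA2 overexpression, hyperactive Tem1 rescues clearance and growth with both alleles, but division by cytometry only with the truncation. Holding b constant would conceal this difference.

Both terms must therefore be measured. Combine defect or control, compound or vehicle, and repaired or native BUD4 to give eight conditions. Verify the untreated block with each allele, then evaluate R separately for clearance, constriction, 1C return after G1 release, and growth.

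The mechanism is unknown and the evidence is genetic, so only this comparison will show whether the compound shares the dependence.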